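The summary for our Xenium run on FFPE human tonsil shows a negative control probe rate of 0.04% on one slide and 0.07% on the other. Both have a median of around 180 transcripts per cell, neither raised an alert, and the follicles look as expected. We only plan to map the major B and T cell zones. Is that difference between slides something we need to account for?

No, you don't need to account for it. Both 0.04% and 0.07% are very low, and a gap that size is ordinary variation between slides. With matching transcript counts, no alerts and normal follicles, that background won't affect zones defined by abundant B and T cell markers.

Analyse both slides together with the same filters, keeping the default QV threshold of 20. MS4A1 and CD3E, or your panel's equivalents, should outline the zones clearly. Just report both rates in your methods and carry on with the mapping.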